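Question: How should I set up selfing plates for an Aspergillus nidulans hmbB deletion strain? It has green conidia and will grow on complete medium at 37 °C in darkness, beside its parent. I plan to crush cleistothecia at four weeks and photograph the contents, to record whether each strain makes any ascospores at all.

Best answer: Stray conidia needn't confuse you, since yours are green and round, while ascospores are red and lens-shaped.

A subtler issue is that two genotypes will share one setup. Whichever is less suited to it will fall short of its capacity. That happens to hmbB mutants, probably through aeration: they make some full-sized cleistothecia on deep, unsealed agar, but mostly small or barren ones under tape.

This would spoil a yield comparison. Your question, however, needs only a yes or no, and even the small bodies hold around 100 ascospores. Finding hundreds of times more would give the same answer.

So pour ordinary plates and tape them after two days, as usual, but if the mutant gives only barren bodies, retest on deep, unsealed agar before recording a no. At harvest, clean and crush ten or so of the larger cleistothecia from each strain, and photograph distinct spores rather than reddish granular debris.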